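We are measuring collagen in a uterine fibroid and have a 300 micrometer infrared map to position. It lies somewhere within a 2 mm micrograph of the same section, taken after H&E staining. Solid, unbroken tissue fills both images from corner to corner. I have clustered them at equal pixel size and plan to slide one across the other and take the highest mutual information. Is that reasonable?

Image pairs like yours arise when the same tissue structures determine both absorbance and dye uptake, so their clusters correspond at the correct position. Mutual information can mislead when candidate windows contain glass, because tissue lying on glass also counts as agreement. Your images contain only tissue, so a penalty for tissue–background pairings would be zero everywhere.

Go ahead as planned. At each offset within the micrograph, tabulate the joint label frequencies p(i,j), calculate Σ p(i,j)·log[p(i,j)/(p(i)p(j))], and keep the maximum. Then confirm that the muscle bundles line up and that changing the cluster counts preserves the location.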